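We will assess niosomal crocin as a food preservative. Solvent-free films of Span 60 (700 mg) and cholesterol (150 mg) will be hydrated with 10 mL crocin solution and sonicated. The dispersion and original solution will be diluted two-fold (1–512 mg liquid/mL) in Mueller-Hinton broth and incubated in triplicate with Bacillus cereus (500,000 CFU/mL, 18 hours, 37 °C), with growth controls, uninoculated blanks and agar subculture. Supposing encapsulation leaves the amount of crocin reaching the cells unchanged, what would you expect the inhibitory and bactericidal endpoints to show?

Niosomes are surfactant and cholesterol vesicles that carry crocin in their aqueous interior. They change its antibacterial effect mainly by altering delivery or stability, and Span 60 and cholesterol have little antibacterial activity themselves. With delivery unchanged, equal crocin doses should act alike.

The doses here are masses of liquid, so it is worth asking whether the lipid dilutes the crocin appreciably. Adding 0.85 g to about 10 g lowers its concentration by roughly 8%, which is small beside a twofold dilution step. The vesicles will also cloud the most concentrated wells, but the matched blanks help with reading them, and subculture counts can establish growth wherever they are too opaque.

The dispersion and solution should therefore give the same minimum inhibitory concentration and the same minimum bactericidal concentration, within the usual one-dilution variation. The bactericidal endpoint, a 99.9% kill, should lie at or above the inhibitory one. Absolute values depend on the strength of the crocin stock, and if it is weak, both preparations will simply read above 512 mg liquid/mL.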